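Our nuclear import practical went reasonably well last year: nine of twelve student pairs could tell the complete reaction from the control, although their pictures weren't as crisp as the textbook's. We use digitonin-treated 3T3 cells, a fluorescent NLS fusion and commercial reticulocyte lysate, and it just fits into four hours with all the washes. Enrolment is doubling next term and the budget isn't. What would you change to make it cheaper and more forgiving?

I'd keep the assay, shrink the reactions and take permeabilization out of the students' hands. Nine out of twelve is respectable, and lysate is probably your main cost.

1. Invert 10 or 12 mm coverslips onto 10 µl drops on Parafilm in a humid box. Two reactions each for 24 pairs at 50% lysate need only 240 µl, plus spare.
2. Test 25%, 35% and 50% lysate beforehand and use the lowest that gives obvious import. Untreated lysate works and can be cheaper in bulk.
3. Have a demonstrator permeabilize the cells just before use, with a pretested digitonin batch, checking with trypan blue.
4. Grow cells to about 70% confluence on polylysine, and replace pipetted washes with dips through three beakers of buffer.
5. Hand out premixed reactions. Apyrase-treated mix kept on ice gives a cleaner negative than simply omitting energy.
6. Use mountant containing DAPI for easy focusing, and have students photograph the complete reaction first, then keep that exposure for the control.

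Homemade cytosol is worthwhile only if someone nearby already makes it, as preparation and testing can swallow the savings.

Have a novice rehearse the new version against the clock, and keep spare coverslips and a few good fixed slides ready, so that a pair who drop or flip theirs still have something to measure.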